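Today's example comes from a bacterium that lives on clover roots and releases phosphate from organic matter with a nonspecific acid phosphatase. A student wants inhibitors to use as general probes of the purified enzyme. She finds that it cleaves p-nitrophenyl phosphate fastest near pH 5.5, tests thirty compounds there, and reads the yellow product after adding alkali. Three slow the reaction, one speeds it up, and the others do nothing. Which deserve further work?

Most of us would keep those three, but the pH that gives the fastest reaction can hide inhibition. A compound can even stimulate in acid and inhibit at pH 8. Such reversals are sparsely documented, so she must check her own enzyme. She should run all thirty at both pH 5.5 and pH 8, incubating longer where activity is low. She then divides each blank-corrected rate by the vehicle rate at that same pH and keeps whatever reproducibly inhibits at either. Only a compound that fails at both gets discarded.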